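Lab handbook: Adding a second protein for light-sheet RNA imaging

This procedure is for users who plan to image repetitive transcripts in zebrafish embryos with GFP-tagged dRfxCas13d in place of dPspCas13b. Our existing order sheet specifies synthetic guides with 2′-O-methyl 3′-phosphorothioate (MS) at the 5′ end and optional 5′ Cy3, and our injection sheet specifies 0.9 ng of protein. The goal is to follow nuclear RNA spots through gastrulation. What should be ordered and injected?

1. Locate the spacer before copying the order sheet. RfxCas13d guides have a 5′ repeat and a 3′ spacer, the reverse of PspCas13b, so our usual entry would modify the repeat.

2. Order synthetic guides with MS on the 3′ spacer end and a native repeat. These support dRfxCas13d labeling where unmodified transcribed guides fail.

3. Inject about 7 ng of protein per one-cell embryo, because this ortholog needs more than dPspCas13b does.

4. If you want Cy3, run a pilot with the dye on the 3′ spacer end as first choice. Include the usual 5′ design and an unmodified guide, all with one spacer and at equal doses. Cy3 on the repeat abolishes dPspCas13b labeling in these embryos, and dRfxCas13d may or may not share that sensitivity.

5. Compare signal-to-noise in GFP and confirm the spots by single-molecule FISH, since Cy3 guides can form nonspecific cytoplasmic spots.

6. Screen several spacers, as their efficiencies differ. Book the long light-sheet session with the best 3′-MS guide, or with the dyed version if it passes the pilot.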